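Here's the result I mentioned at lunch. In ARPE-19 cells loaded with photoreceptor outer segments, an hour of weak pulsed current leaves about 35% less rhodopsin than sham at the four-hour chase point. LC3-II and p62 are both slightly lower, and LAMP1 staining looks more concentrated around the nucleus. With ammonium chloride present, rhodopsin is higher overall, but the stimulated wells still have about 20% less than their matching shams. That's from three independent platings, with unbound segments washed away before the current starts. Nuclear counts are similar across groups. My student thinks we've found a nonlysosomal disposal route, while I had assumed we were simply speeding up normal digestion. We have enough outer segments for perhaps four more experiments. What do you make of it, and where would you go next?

I'd favor faster normal digestion. Ammonium chloride only partly inhibits lysosomes, and the effect shrinking from 35% to 20% fits that, though three platings may not establish the shrinkage. Perinuclear LAMP1 and lower LC3-II and p62 are compatible, but don't prove it. The other serious possibility is that current dislodges bound segments or changes their uptake, since washing leaves surface-bound ones behind. A nonlysosomal route comes well after those.

Use the first experiment to check the starting load. Sample before current, immediately afterward and at two and four hours, blot the medium for rhodopsin, and distinguish surface from internal segments by staining before and after permeabilization. Early surface loss with rhodopsin in the medium means detachment, in which case allow more internalization before stimulating.

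Spend the next two on stimulated and sham wells with vehicle, 100 to 200 nM bafilomycin, or E-64d plus pepstatin A at 10 µg/mL each. Add bafilomycin after uptake, preload the slower protease inhibitors, and verify inhibition with DQ-BSA in both stimulated and sham wells. Current may weaken a bafilomycin block, though that's uncertain for your cells and settings. Blot LC3-II as the current ends, before it can rebound, and treat a much smaller drug-induced rise than in shams as an unverified block. If the rhodopsin gap closes, it's lysosomal. Check your antibody too, because the C-terminal 1D4 epitope disappears early in phagosome maturation, whereas N-terminal 4D2 persists. Don't boil the samples, as rhodopsin aggregates.

Keep the last experiment for confirmation. If the gap survives a block verified under stimulation, with equal uptake and nothing in the medium, your student has a case, and I'd try a proteasome inhibitor.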